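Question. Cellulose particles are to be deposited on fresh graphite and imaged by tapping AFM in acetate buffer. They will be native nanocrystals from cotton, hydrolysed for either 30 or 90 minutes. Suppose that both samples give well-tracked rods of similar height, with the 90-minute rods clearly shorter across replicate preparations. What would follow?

Model answer. Lateral size is being read from adsorbed particles, and a support can affect what appears, probably by reorganising or selecting assemblies. Synthetic p-nitrophenyl cello-oligomer sheets look soft, round and poorly tracked on graphite despite a plausible height, but appear as rigid sheets when dried and rehydrated on mica.

That problem concerns assemblies of very short chains. These particles are native nanocrystals, whose long chains run along the rod, and graphite is an established support for them.

The usual conclusion therefore holds: longer hydrolysis yields shorter rods without detectably thinning them. Report the length distributions as measured on graphite, with no need to repeat the work on mica.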